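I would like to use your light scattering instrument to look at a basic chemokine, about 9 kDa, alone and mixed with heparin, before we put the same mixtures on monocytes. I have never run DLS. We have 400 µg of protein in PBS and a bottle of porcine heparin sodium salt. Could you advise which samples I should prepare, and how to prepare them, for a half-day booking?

Plan on buffer, heparin alone, chemokine alone and four mixtures.

- Prepare 50 µL per sample for a low-volume cuvette, with protein at 1 mg/mL, since small proteins scatter weakly. This uses 250 µg.
- Try heparin:protein mass ratios of 0.05, 0.2, 1 and 5, with the highest concentration as your heparin control.
- Dissolve heparin in the same PBS, filter both through 0.1 µm, and spin the protein at 15,000 g for ten minutes.
- Mix 15 minutes before reading in triplicate at 25°C. Don't filter or spin mixtures, as that removes complexes.

Expect a radius around 1.5 to 3 nm for monomer or dimer, larger if it oligomerises. Cloudy mixtures won't size reliably. Aggregates are likeliest at the low ratios, where protein is in excess. Cells may endocytose them, so heparin could raise or lower uptake. If you measure uptake, test all four ratios. Reserve sterile protein for the monocytes, and remember that complexes may dissociate at cell assay concentrations.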